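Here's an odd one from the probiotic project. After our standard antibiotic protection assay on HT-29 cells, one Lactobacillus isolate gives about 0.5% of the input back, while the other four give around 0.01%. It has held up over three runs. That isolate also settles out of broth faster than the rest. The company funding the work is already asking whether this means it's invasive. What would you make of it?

My bet is that it clumps, and bacteria inside the clumps are surviving the antibiotic. Fast settling is a classic sign of autoaggregation, which is common in lactobacilli. Aggregates also land on the monolayer sooner, resist washing and make input CFU an underestimate, all of which inflate recovery reproducibly. The next possibility is that this isolate is simply less susceptible, particularly if you use gentamicin. Real uptake comes third, since a sticky strain can be internalized a little without being pathogenic.

The quickest check is to run it alongside one of the low isolates on live HT-29 cells, fixed and thoroughly rinsed cells, and empty wells. Similar recovery from fixed cells or plastic means extracellular survival. In parallel, expose intact and vigorously dispersed suspensions to your usual antibiotic treatment, then wash and plate. Survival only in the intact sample points to clumping, while survival in both calls for an MIC and a different drug or combination, such as ampicillin with gentamicin. Watch for yellowing medium too, because acid weakens gentamicin. Fresh medium with 25 mM HEPES and an MOI around 10 should help.

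For the repeat, check dispersal under the microscope and spin all the isolates onto the cells to even out contact. If the difference persists, use inside/outside staining with confocal stacks to see where the bacteria are. Should they really be inside, follow survival to 24 hours, measure LDH release, and test barrier integrity and translocation on polarized Caco-2 cells, with a known invasive control.

For now, I'd tell the company, "One isolate consistently gives higher recovery, but this assay alone does not establish invasion. It appears to aggregate, which can protect bacteria outside cells from the antibiotic, and we are testing that before drawing any conclusions about safety."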